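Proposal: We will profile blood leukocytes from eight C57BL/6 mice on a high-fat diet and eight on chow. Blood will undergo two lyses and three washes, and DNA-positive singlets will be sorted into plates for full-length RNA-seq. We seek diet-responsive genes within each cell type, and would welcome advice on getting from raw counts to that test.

Review: The design takes whatever the instrument logs once to be one individual. Where neighbours are lumped, each record holds more than its label implies. Fish spotters may enter several distant schools as one sighting, making the sightings fewer and larger than they would be close by.

Here the record is a droplet containing a nucleus. A small red cell or reticulocyte could share it, adding globin while the leukocyte carries the well through quality control. Other genes would get a smaller share of reads, and any imbalance between groups could be read as a response to diet.

Even with your lyses and washes, globin can appear in around two-fifths of passing wells, occasionally at very high levels, probably from such co-sorting. That estimate has thin support, so measure yours, but do not plan to discard these wells as outliers.

For each well, average log(counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Define tiers at the histogram's valleys, or keep the score continuous if there are none. Retain clear leukocytes with adequate non-globin depth, and tabulate tiers by mouse, plate and diet. Then fit tier as a covariate, and check your main findings in globin-free wells.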